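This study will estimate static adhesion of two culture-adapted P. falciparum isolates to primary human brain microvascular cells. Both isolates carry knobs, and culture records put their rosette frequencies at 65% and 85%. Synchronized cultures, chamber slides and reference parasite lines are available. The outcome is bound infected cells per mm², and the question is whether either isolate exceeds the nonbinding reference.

The primary analysis will use wells given unpurified rings and cocultured overnight without heparin, allowing contact before rosettes develop. Mature stages risk false negatives, since rosettes probably shield them and purification makes them aggregate. Because adhesion is fragile, slides will rest inverted on supports in warm, bicarbonate-free RPMI for 30 minutes before fixation. Total bound cells in at least ten prespecified fields will be divided by total area. As findings differ between laboratories, we will check the approach against trophozoite starts, including identically washed binding and nonbinding nonrosetting controls.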